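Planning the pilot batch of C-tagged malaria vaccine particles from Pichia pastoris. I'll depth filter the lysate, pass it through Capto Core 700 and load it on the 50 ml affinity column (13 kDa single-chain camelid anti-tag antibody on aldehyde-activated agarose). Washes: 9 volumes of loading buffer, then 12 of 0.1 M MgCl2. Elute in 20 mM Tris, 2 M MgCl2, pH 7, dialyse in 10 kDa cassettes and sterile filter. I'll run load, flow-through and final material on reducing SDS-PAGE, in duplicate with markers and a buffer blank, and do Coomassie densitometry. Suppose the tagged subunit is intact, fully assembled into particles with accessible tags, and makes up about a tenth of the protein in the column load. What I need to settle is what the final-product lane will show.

I start by following the particles. They should be too large to enter the Capto Core beads, so they pass through while many smaller host proteins are trapped. Each then presents many accessible tags to the affinity resin and should stay bound through 21 volumes of washing. The 0.1 M MgCl2 wash is far below eluting strength, while 2 M at neutral pH is a suitable elution for this interaction. Dialysis retains the particles and removes the salt that would distort the gel.

Could the camelid antibody leach and follow them? At 13 kDa it would not reliably clear a 10 kDa membrane, and it could rebind the tags as the magnesium falls. But aldehyde coupling, once reduced, gives a stable covalent linkage, the elution is mild, and a single-chain ligand has no unattached partner chain to shed. A visible band would need roughly 0.5 to 1% of the protein in a lane loaded with several micrograms. I would expect leakage to be far lower, roughly in the tens to hundreds of parts per million. Measuring that for release requires a ligand immunoassay, but it should not change this gel.

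I also consider host proteins carried along with the particles. Starting at one tenth product, reaching 90% purity requires removing about 99% of the host protein relative to product. Selective capture with this much washing should achieve that, though traces may remain.

I therefore expect the final lane to show one dominant band at about the tagged subunit's molecular mass, probably roughly 90% or more of the stained protein. SDS and reducing agent dissociate the particles, although faint dimer or higher oligomer bands may persist. I expect no visible 13 kDa band. The load should show many bands, and the flow-through should look similar with the product band depleted, provided column capacity is not exceeded.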